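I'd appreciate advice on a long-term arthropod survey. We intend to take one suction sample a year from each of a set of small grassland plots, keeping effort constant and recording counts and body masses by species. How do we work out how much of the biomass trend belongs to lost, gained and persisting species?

Sampling alone makes species seem to come and go, so you need a baseline. Shuffling years at fixed totals would put real decline into it. Instead, randomly divide each sample's individuals into two halves. Calculate biomass lost with species unique to the first, gained with species unique to the second, and changed among shared species. Enter these as lag zero, then compare years using the same halves, reporting biomass per half-sample. Regress each component's signed square root on lag. As you lack replicates, refit without zero and report the trends that hold both ways.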